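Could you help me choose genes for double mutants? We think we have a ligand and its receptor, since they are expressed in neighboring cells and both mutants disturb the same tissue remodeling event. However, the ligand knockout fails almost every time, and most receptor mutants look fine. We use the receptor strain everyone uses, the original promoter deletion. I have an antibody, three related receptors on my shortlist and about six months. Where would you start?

A promoter deletion leaves the coding sequence intact, so your strain may make enough receptor to remodel normally. I would hold the shortlist, since enhancing a leaky allele would not establish redundancy.

Check which isoforms your antibody detects, then blot mutant and wild-type tissue during remodeling. If any doubt remains, get a coding deletion and verify protein loss. Compare its penetrance and severity with your current strain, the ligand knockout and wild type. If it matches the ligand knockout, your gap is explained. Otherwise, build the doubles using that verified null.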